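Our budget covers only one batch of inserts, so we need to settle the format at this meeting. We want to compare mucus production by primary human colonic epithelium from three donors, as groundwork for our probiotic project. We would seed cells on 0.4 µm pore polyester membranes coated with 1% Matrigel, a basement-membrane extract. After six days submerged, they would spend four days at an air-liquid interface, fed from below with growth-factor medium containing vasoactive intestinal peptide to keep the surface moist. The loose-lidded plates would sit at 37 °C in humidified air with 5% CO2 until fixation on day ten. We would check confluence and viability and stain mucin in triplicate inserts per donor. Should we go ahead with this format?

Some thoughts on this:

Exposing the surface to air raises the possibility of drying, which could stress the cells and concentrate their mucus. In a humidified incubator, though, evaporation under a lid is slow, and water is replaced from the medium beneath. Vasoactive intestinal peptide adds to that supply by raising cyclic AMP and driving chloride secretion, with water following. The loose lids also admit the CO2 needed for buffering, so four days under these conditions is reasonable.

The peptide can influence mucin production and release as well, meaning that you will be measuring mucus in stimulated tissue. That would matter if you wanted an unstimulated baseline. Here, all three donors receive the same stimulus, and their behaviour in the system you intend to use for probiotics is the relevant comparison. Similarly, growth factors can hold cells in a proliferative state at the expense of goblet cells, but the air interface encourages differentiation, and the medium is common to all donors.

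Matrigel brings its own growth factors and glycoproteins, which could conceivably alter growth or add staining background. At 1%, however, it leaves a thin coating beneath the cells, well separated from mucin in their apical granules and on their surface. Any contribution should be small and similar across inserts.

As for the membrane, 0.4 µm pores are far larger than the nutrients and signalling proteins that must pass, yet too small for the cells to migrate through. Polyester is also clear enough for microscopy. An incomplete monolayer could let medium flood the surface, but six submerged days is a sensible allowance for closure, and your confluence and viability checks would distinguish a poor culture from a donor that simply makes less mucus. Triplicates will show how much inserts vary within each donor.

I am fairly confident that this format suits the groundwork you describe, and none of these effects gives you a reason to spend the budget differently. Go ahead and order the inserts as planned.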